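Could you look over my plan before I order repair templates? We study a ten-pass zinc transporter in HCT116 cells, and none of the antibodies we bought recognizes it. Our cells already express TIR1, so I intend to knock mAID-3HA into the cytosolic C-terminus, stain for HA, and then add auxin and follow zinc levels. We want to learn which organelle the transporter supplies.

Order a second template carrying only 3HA, and use the same guide, homology arms and parental cells. Assign the organelle by co-staining that line with compartment markers. A degron can strand most of a transporter early in the secretory pathway while cells grow normally, so your single line could point to the wrong organelle.

Image both lines together without auxin, including ER and Golgi markers. If they differ, provisionally trust 3HA and check another tag position. Then use the degron for depletion. Nobody knows how often this affects human cells, so the comparison is your test.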